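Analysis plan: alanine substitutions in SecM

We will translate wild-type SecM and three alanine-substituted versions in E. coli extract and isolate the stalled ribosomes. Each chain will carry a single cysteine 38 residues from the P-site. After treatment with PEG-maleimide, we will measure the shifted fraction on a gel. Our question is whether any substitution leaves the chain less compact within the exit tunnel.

The primary outcome will be the position at which labelling drops along each chain. Position 38 alone cannot supply the answer. Exposed SecM cysteines reach a plateau specific to the construct, and an extended chain can plateau about half as high as a compact one, making it look more buried.

We will therefore make single-cysteine variants at 45, 40, 35, 30, 25 and 20 residues from the P-site, a design that is recommended but has not been formally compared with single-site readings. Known compact and extended references will run alongside. Complexes will receive 1 mM of 5 kDa PEG-maleimide for two hours on ice, followed by 100 mM DTT for ten minutes.

Triplicates at 45 and 40, run together with a cysteine-free control, will define each plateau. If labelling is still rising there, we will add more distant sites. Working inward, we will record where labelling falls sharply and stays low, taking half that construct's plateau as a conventional threshold. A mutant will be called less compact if its drop lies nearer the P-site than that of wild type.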